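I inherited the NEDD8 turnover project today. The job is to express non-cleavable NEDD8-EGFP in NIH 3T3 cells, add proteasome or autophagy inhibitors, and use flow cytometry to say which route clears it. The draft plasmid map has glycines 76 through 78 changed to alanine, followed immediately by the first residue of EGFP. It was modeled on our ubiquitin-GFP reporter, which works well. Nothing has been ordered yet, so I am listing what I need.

I need a spacer in that map before I order anything. NEDD8 placed directly ahead of GFP leaves it nearly dark in mammalian cells, so I would miss most of the accumulation and might dismiss a real pathway. Our ubiquitin reporter is no guide, because ubiquitin does not have this effect. Eight residues can restore the signal without sacrificing fast turnover. The evidence covers only one spacer in one mouse line, so I will order two versions, keeping the alanines.

Dim cells could mean either rapid degradation or dark protein. To distinguish them, I will force accumulation in the 3T3 cells with 10 µM MLN7243 for two to three hours and split each sample between flow and a GFP blot in the linear range. Brightness is the rise in mean fluorescence divided by the rise in band intensity. A known fluorescent, destabilized GFP goes on the same blot. If mine is severalfold dimmer, I will change the spacer or rely on blots.

I also need a cycloheximide chase to confirm a short half-life, and a blot behind every negative flow result.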